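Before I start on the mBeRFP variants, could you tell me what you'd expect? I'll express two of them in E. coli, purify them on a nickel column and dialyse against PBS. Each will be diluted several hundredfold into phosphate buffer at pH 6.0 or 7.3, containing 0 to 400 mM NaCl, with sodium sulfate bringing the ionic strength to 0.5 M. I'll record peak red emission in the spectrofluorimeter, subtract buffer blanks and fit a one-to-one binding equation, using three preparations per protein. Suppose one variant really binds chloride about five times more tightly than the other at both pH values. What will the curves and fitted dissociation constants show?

My first expectation is that red emission will fall along a binding curve as chloride rises, with the tighter variant reaching half its total change at about a fifth of the concentration.

What could spoil that? The proteins come out of PBS, which contains about 140 mM chloride, so your zero isn't quite zero, and that would affect the tighter binder most. But a several-hundredfold dilution leaves only roughly 0.3 to 0.7 mM. That would distort the comparison only if a dissociation constant were around a millimolar or less, whereas chloride-sensitive fluorescent proteins generally work at several to hundreds of millimolar. The carryover is negligible on that scale, and the sulfate keeps ionic strength from changing along the titration.

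So the straightforward expectation holds. You should see hyperbolic quenching curves, with the tighter variant dropping and levelling off earlier, and fitted dissociation constants about fivefold apart at each pH. Both proteins may bind more tightly at pH 6.0, since protonation often favours chloride binding, but their ratio should remain near five.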